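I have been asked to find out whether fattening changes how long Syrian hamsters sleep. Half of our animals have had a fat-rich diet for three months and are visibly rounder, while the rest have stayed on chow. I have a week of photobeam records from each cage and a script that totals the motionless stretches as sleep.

What stands out is that my groups differ in fatness and diet. In obese mice, beam scoring can erase the extra sleep seen by EEG, at cutoffs of 20, 30, 40 or 50 seconds alike. Diet can also shift sleep without shifting movement to match. I do not know whether hamsters behave similarly, and only simultaneous EEG in both groups would tell me. I will report each animal's counts as locomotor activity, by light phase and two-hour bin, state that sleep remains undetermined, and request EEG/EMG.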